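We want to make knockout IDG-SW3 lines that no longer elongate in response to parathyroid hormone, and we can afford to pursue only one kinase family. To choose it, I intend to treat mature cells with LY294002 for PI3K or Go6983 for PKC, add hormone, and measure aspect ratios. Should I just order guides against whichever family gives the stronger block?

No, because that ranking could send months of cloning after the wrong target. Expect both drugs to block elongation. Yet wortmannin, a more selective PI3K inhibitor, fails to block it, and so does the narrower PKC-zeta pseudosubstrate. Your two compounds might share an off-target, possibly the L-type calcium channel, or the other two might be missing real requirements through decay and limited isoform coverage.

Give each drug a chemically unrelated partner before you spend anything on guides. For PI3K, run a dose series of LY294002 to 25 µM next to one of wortmannin to 1 µM, topping up the wortmannin during the assay. For PKC, find a partner that covers the isoforms Go6983 does. Compare off-target lists at your working doses so that partners don't overlap.

Then blot phospho-Akt and phosphorylated PKC substrates near the start and at the end, and adjust any treatment that lets its kinase stay active or recover. Order guides for a family only when both of its inhibitors maintain suppression and stop elongation. If neither family passes, hold the order and investigate off-targets.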